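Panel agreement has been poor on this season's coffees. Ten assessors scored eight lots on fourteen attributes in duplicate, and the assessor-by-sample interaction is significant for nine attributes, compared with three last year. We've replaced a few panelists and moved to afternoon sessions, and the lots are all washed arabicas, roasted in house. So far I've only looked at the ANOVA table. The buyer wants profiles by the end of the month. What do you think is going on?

My best bet is that the new panelists use the attributes differently from the established ones. Plot scores across lots with one line per assessor, then work through these causes in order:

1. The newcomers may be misaligned. Rerun the ANOVA without them, comparing interaction mean squares, since fewer assessors means less power. If those shrink markedly, retrain with physical references.
2. People may use different amounts of the scale, giving similar rankings with different spreads. The mixed assessor model separates this from true disagreement.
3. The lots may be too similar to rank consistently. If the veterans also disagree and lot means are close, merge overlapping attributes and report those lots as similar.
4. Preparation or timing may matter. Check roast color, days since roasting and serving temperature. If everyone's duplicates have worsened, try mornings again.

Also compare the error mean square with last year's. Duplicates poured from one brew can shrink it and make ordinary disagreement significant.

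For the deadline, hold two calibration sessions this week on the worst attributes, then rescore in duplicate using one roast batch per lot, separate brews and balanced order. If time runs out, test lots against the assessor-by-sample interaction. Attributes that still separate them can go to the buyer, with the rest marked as indicative.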